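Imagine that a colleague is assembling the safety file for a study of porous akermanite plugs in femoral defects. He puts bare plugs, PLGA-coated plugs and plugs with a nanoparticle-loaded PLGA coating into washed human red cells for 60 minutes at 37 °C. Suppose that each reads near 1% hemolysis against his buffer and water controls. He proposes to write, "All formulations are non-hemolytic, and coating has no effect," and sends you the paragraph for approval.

Neither conclusion follows from a 60-minute reading. Akermanite scaffolds that look alike at that point separate widely by 24 hours. Expect roughly a third of the cells to lyse with bare ceramic and a fifth with plain PLGA, though the size may differ at his loading. PLGA heavily loaded with copper- and strontium-doped silicate nanoparticles reads only about 2%.

He should repeat the assay with separate triplicates for 1 and 24 hours, keeping plug mass, buffer volume and cell concentration fixed. Each time requires its own negative control, water-lysed positive control and cell-free plug blanks. After two spins, he should read the supernatant at 541 nm minus 700 nm and subtract the blank. Hemolysis (%) is 100 × (sample − negative)/(positive − negative), using that time's controls.

A plug that adsorbs hemoglobin could appear protective, so he should also incubate dilute lysate with and without each formulation for 24 hours. Matching signals validate the reading, while a drop means counting intact cells instead.

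Return the paragraph and ask for both times, with the 24-hour values deciding which plugs need further testing.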